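Every surface-labelling signal depends both on how much protein is present and on how much of it the probe can touch. When the second quantity varies, it is easily mistaken for the first.

The membrane protein TMC1 illustrates this. With both delivered to the cell surface, the human version accepts a lysine-reactive biotin label readily, whereas the mouse version labels weakly, probably because its external lysines are unavailable. Repeating the measurement would only make the apparent difference in delivery more convincing.

Worked case

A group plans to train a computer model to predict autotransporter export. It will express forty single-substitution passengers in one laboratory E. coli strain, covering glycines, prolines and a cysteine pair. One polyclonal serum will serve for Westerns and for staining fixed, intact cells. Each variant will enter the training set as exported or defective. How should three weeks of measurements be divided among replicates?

The variants, like the two versions of TMC1, need not be equally visible to their probe. An inaccessible site is missed in every replicate. With epitopes in place of lysines, the error would inflate the defective class, and the model would partly learn the serum's preferences.

One substitution can leave a passenger exported, functional and normal on a Western, yet wholly unstained on cells by the same polyclonal serum. Altered conformation is the likely reason, and the frequency is unknown, so no correction factor is available.

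The group should therefore replicate its staining in the first week and reserve the rest for dark variants. These need proteinase K shaving of unfixed cells, with a periplasmic control, and staining of a tag distant from the substitution. Exposure by either test supports export. A variant is labelled defective only if it is expressed, resists shaving until permeabilized, and shows neither surface tag nor release. Conflicting cases stay out of the training set.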